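Blocking N-type calcium channels in a cortical neuron's dendrite can make more calcium enter. These channels activate potassium channels that end the voltage spike, so blocking them prolongs it and lets calcium in elsewhere. In general, a blocker reports the sum of all its consequences, which may bear little resemblance to its target's contribution.

**Exercise**

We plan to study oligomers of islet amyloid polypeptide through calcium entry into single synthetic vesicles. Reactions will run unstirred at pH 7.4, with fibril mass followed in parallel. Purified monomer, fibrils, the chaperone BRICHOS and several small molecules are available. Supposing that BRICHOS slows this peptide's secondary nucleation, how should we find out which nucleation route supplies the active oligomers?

**Solution**

The convenient design would inhibit one route and watch a downstream activity. It fails whenever the inhibitor also changes how much signal the other routes deliver. In the dendrite, that happens through spike width. Here it could happen through the potency of oligomers already formed. The direction would differ, because disarming them would deepen the loss and make primary products look secondary.

This is known for the amyloid peptide Aβ42, where BRICHOS neutralises a potent, mainly primary population but only partly reduces the secondary one. For the islet peptide it is a suspicion, especially if activity drops more than the slowed nucleation predicts. Test it by adding BRICHOS to preformed aggregates, where a prompt loss would indicate neutralisation.

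For the assignment itself, sort events by influx size and plot each population against fibril mass, starting early in the lag phase. Repeat with about 2% seeds, checking that the lag largely vanishes, and with an unrelated compound confirmed to inhibit this peptide's secondary nucleation. Call a population secondary if it rises with fibrils, dominates after seeding and falls with that compound.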